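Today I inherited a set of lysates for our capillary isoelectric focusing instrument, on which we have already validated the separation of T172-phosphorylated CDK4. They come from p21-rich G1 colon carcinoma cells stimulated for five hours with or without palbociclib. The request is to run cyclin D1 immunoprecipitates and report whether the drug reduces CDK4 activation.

I need p21 immunoprecipitates too. Palbociclib apparently leaves active CDK4 p21-free, even when most untreated complexes carry p21, so neither capture represents the other. I expect T172 phosphorylation and washed-bead activity to persist with cyclin D1 and fall with p21, whatever instrument I use.

I will split each lysate, divide the phosphorylated peak by total CDK4 for each capture, and report recovery. Cellular phospho-pRb over total pRb will decide whether the dose worked. Because the evidence is qualitative and from one line, I will check that phosphorylated cyclin D1-bound CDK4 survives p21 depletion.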